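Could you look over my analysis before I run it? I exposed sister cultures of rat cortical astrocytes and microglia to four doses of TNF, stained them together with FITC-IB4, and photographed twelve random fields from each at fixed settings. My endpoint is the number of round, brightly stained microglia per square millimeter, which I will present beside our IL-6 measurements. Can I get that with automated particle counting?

Yes, particle counting suits this job. IB4 causes trouble when people want all the microglia in a mixed culture, since ramified cells may be too faint to distinguish from astrocytes. Your endpoint includes only the round, bright cells, which the lectin shows well, so you can proceed with the images you have.

Score a few coded fields by hand and adjust the intensity threshold and size limits to match. Lock those settings for every dose, divide the counts by the imaged area, and plot round-cell density beside IL-6 as planned.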